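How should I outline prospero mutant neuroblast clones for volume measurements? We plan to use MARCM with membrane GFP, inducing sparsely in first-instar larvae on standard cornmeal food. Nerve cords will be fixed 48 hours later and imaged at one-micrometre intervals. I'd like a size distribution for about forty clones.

**Best answer:** Before letting a marker define an object, ask whether its cells could have entered a state that hides the marker, because you would then measure too little. Immunologists meet this when receptor probes miss impaired T cells in tumors, probably through weak binding.

For prospero clones, the troublesome state is a quiescent-like arrest, reached about a week after late induction in larvae prevented from pupariating. Many of those neuroblasts keep Miranda but lose GFP, so the clones appear to regress.

Your clones will be just two days old, induced early, and growing in normally fed animals. Those are conditions in which GFP represents the clone well. Use the green channel to segment each one in three dimensions, keep the threshold consistent, and multiply voxel count by voxel volume.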